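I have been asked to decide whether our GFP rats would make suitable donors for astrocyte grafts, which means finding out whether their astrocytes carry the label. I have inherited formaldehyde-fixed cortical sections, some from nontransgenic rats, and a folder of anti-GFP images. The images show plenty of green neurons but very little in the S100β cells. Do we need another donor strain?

In aldehyde-fixed brain, astrocytes that make GFP can stain faintly beside bright neurons, probably because fixation hides epitopes. I therefore cannot reject these rats yet. I will give half the sections 15 minutes at 80°C in 0.1 M Tris, pH 8.0, plus 50 mM glycine, before blocking, and leave their neighbors unheated. With matched staining and imaging, I will count the share of S100β cells showing GFP. Support for this treatment is thin and comes from mice, so I will adopt it only if that share climbs and heated nontransgenic tissue remains dark.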